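## Palbociclib makes CDK4 pull-downs disagree

When you measure CDK4 activation by immunoprecipitation, you might expect cyclin D1 and p21 pull-downs to agree, because most cyclin D1-CDK4 in p21-rich G1 cells carries p21. After palbociclib, they diverge. Activating T172 phosphorylation and in vitro pRb-kinase activity fall in the p21 pull-down but persist in the cyclin D1 pull-down. The divergence is reproducible, though known from unquantified blots. Cellular pRb T826 phosphorylation falls at the same dose, around 250 nM, though the evidence for this is anecdotal. The cyclin D1 pull-down alone can therefore make a working drug look ineffective.

The likely reason is that the active complexes are no longer bound to p21, while those that keep p21 lose activation as its S130 phosphorylation falls. Palbociclib partly reduces S130 phosphorylation, and an S130A mutation reduces phosphorylation of p21-bound CDK4.

The divergence holds for endogenous complexes in serum-starved HCT116 K7AS cells, which carry analog-sensitive CDK7, restimulated for 5 hours with serum and 250 nM palbociclib. Its extent across other lines, doses, durations and CDK4/6 inhibitors isn't established, so check before relying on one pull-down. A cyclin pull-down still serves for CDK7 inhibition in these cells, which removes the phosphorylated form of endogenous CDK4 from cyclin D1, cyclin D3 and p21 pull-downs alike.

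## Read both pools, and judge the dose in lysate

Run cyclin D1 and p21 pull-downs in parallel, measuring T172 phosphorylation and kinase activity in each. The p21 pull-down reveals a decrease that the cyclin D1 pull-down misses. Other treatments also cause that decrease, so it is not specific to CDK4/6 inhibition.

By default, judge cellular inhibition by blotting lysate for pRb phospho-T826. This readout is working if serum raises the signal and palbociclib lowers it relative to vehicle.

For a positive control, start with 20 µM roscovitine throughout stimulation. It is working if cyclin-bound CDK4 loses T172 phosphorylation, as it does in HCT116 cells. Roscovitine alone fails in p21-null HCT116 cells and in CHO cells overexpressing cyclin D3-CDK4 with limited p21, so a failed control need not mean a faulty assay.

Compare vehicle and palbociclib at 5 hours, then decide. If phospho-pRb stays high, revisit dose and timing first. If phospho-pRb and activity in both pull-downs fall, the divergence does not apply under your conditions. If phospho-pRb falls while cyclin D1-associated activity persists, do not raise the dose on account of that activity; set it by phospho-pRb and report the two pull-downs separately.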